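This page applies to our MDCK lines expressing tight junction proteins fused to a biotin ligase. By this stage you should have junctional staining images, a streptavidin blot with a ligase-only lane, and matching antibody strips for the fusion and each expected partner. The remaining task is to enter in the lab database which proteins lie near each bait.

1. Accept a faint fusion that localizes correctly and labels others above background, because even a bait can accept biotin poorly.
2. Move the ligase onto any expected partner that is present but unlabeled, because poor reactivity can hide a close neighbor.
3. Compare that partner's self-labeling with its labeling of others. Weak self-labeling beside strong neighbor bands suggests a poor substrate. Strong self-labeling should make you consider abundance and tag position.
4. Enter strong, specific labeling in either direction as support for proximity. Enter two negatives as inconclusive, since both proteins might label poorly.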